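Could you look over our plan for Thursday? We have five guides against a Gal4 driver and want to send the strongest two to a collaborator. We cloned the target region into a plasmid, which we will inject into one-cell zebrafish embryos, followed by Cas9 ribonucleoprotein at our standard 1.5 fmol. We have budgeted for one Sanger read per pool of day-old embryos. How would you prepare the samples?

Normally you would lyse whole embryos, but that includes cytoplasmic plasmid, which appears largely to escape editing and can bury real indels. Extract DNA from nuclei instead.

Raise the ribonucleoprotein to about 3 fmol. At 24 hours, homogenize 20 dechorionated, washed embryos in ice-cold nuclear isolation buffer and pellet at 10,000 × g. Resuspend, underlay with 1 M sucrose, and spin at 5,000 × g, doing this cushion step twice. Each spin takes 8 minutes at 4°C. Lyse the final pellet for PCR.

Supporting data are limited, so sequence the first supernatant too. It should show less editing.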